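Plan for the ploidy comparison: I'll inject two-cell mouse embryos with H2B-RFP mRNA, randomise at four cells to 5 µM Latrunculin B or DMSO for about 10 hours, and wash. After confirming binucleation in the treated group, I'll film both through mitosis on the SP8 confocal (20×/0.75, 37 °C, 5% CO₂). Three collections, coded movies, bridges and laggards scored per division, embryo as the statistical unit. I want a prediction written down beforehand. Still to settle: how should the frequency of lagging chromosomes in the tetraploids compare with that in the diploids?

Your tetraploid blastomeres will have 80 chromosomes to segregate instead of 40. At this stage they lack centrioles, so the two nuclei should usually feed one bipolar spindle. With unchanged risk per chromosome, an illustrative 5% of diploid divisions showing laggards becomes almost 10%. Any reduced efficiency in correcting faulty kinetochore attachments would push that higher.

Light damage could mislead you if tetraploids were more sensitive. With matched settings, however, each chromosome receives about the same illumination, and both groups received the same mRNA before randomisation. Red excitation is also comparatively gentle. Creating a twofold difference would require a sharp, ploidy-specific sensitivity at a dose that diploids tolerate, which is unlikely if you use settings compatible with normal development.

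Residual latrunculin is similarly a weak explanation. Actin recovers within roughly an hour of washing, whereas the cell cycle lasts about 12 hours, so most scored mitoses will come well after recovery. Successful cleavage in your movies will confirm that.

I would write down that tetraploids will show more lagging chromosomes per division, roughly two to three times the diploid frequency, on predominantly bipolar spindles. Compare the division of the four binucleated cells with the diploids' eight-to-sixteen-cell division, since those are the same cycle. An increase clearly beyond twofold would additionally suggest a higher risk per chromosome.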